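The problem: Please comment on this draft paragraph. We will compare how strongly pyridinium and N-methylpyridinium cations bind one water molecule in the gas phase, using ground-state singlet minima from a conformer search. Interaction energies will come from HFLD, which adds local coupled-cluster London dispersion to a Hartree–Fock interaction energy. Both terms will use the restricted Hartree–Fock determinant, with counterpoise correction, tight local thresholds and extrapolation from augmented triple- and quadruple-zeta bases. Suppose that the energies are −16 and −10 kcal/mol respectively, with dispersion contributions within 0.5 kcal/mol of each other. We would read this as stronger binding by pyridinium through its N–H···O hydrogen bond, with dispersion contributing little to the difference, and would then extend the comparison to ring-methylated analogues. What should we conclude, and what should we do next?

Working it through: The useful test is whether something other than stronger binding could produce your 6 kcal/mol gap. Basis-set superposition and incompleteness are poor candidates after counterpoise correction and extrapolation, and tight local thresholds should leave errors far smaller than that. A restricted determinant would be suspect for radicals or stretched bonds, but these are closed-shell singlets at their minima.

Proton transfer could make the fragment definitions misleading. However, pyridine is known to be a much stronger gas-phase base than water, so a single water molecule will leave the proton on nitrogen. Your fragments remain a cation and a neutral molecule.

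The more serious possibility is what HFLD leaves out. It adds dispersion but omits other correlation effects, including corrections to electrostatics and induction. Hartree–Fock overestimates water's dipole, for example, so the absolute attractions may be somewhat off. Yet both complexes contain the same water molecule and closely related, equally charged rings, so part of that error cancels. I would expect a remaining differential error of around 1 kcal/mol, well short of the gap. Monomer deformation and zero-point energy could also trim the difference, but are very unlikely to reverse it.

Could the gap be real while the explanation is wrong? Dispersion accounts for at most 0.5 kcal/mol, leaving at least 5.5 in the Hartree–Fock term. Attributing that to a closer approach to the positive charge is hardly a rival explanation, since electrostatics and polarisation are central to an ionic hydrogen bond. N-methylation removes the N–H donor and leaves water with weaker C–H contacts or a position over the ring, alternatives your conformer search already addresses. Your wording also stops short of equating the whole gap with an isolated bond energy.

I am confident that the proposed reading holds for these values. Conclude that pyridinium binds water more strongly, by about 6 kcal/mol in electronic interaction energy, through its N–H···O hydrogen bond, with dispersion contributing little to the difference. Go ahead with the ring-methylated analogues using the same protocol.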